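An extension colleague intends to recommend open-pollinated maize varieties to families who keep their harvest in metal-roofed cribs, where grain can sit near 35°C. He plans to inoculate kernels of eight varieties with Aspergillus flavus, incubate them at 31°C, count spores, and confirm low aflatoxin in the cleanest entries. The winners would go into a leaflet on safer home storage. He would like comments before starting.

The main gap is that the cribs are hotter than the incubator. Maize with little aflatoxin at 31°C can hold as much as a susceptible landrace at 35°C. The evidence reaches no further than one accession and one isolate, but his design could not reveal the same failure in these varieties. Counting spores in the heat would not rescue it, because counts can stay low while toxin soars.

He should include a susceptible landrace and bring sound, living kernels of every entry to 25% moisture. After adding a local toxigenic isolate at about 350,000 spores per gram, he should incubate triplicate 10 g flasks at 31°C and another three at 35°C. On day five, every flask should be analyzed for toxin.

How well constant heat predicts a crib that cools overnight is still an open question, so the leaflet should promise no protection and keep stressing dry grain. He should shortlist varieties that remain low at 35°C while the check is high, and leave out any whose toxin jumps toward the check's.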